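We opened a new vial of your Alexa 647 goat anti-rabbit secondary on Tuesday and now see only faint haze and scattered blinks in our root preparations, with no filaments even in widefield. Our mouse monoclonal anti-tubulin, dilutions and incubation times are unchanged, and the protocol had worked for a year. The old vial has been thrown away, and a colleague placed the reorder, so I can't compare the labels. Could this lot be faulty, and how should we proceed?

The likeliest cause is a species mismatch: your primary is a mouse antibody, and an anti-rabbit secondary won't recognize it. Unbound or nonspecifically stuck dye would give just the haze and scattered blinks you describe. Since the protocol worked for a year, the old vial was almost certainly anti-mouse, and the wrong item was probably reordered.

I would proceed in this order:

1. Check the new vial and primary labels, then ask purchasing for the previous order or invoice. That will identify the old secondary without the vial.

2. Order Alexa 647 goat anti-mouse IgG (H+L), matching the earlier product if possible. If you choose a subclass-specific version, it must match your monoclonal's isotype. Use your established dilution. If you change products for dSTORM in whole roots, titrate down to about 0.04 to 0.1 µg/mL, since standard concentrations can cause haze and overlapping blinks. Such low amounts don't suit every setup, so compare with your usual dilution and check that filaments stay continuous.

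3. While you wait, borrow any working fluorescent anti-mouse secondary and stain one root preparation, alongside a control without primary. Filaments in widefield would confirm the diagnosis within a day.

4. Try rescuing this week's samples, since the primary is probably still bound. If they have been kept wet and cold and can be unmounted, wash three times in PBS, reblock for 30 minutes and apply the anti-mouse secondary. Use fresh preparations for quantitative work, as some background may remain.

If a proven anti-mouse secondary also gives no filaments, try a fresh aliquot of primary, followed by fresh fixative and wall-digesting enzymes. Staining only at cut or damaged cells would point to poor digestion or permeabilization.

Nothing so far suggests a faulty lot. Keep the vial for rabbit primaries, and if it fails with a proven one, send us the lot number and images. Adding the correct catalogue number to your protocol should prevent a repeat.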